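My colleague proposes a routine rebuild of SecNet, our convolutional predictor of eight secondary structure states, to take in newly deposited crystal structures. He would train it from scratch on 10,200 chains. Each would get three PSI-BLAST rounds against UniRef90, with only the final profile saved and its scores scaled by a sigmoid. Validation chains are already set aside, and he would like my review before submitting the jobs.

A PSI-BLAST profile grows out of repeated searching. The first round's hits are turned into scores for each amino acid at each position, and those scores drive the next search. It is natural to assume that the last profile is the most informative. For SecNet, however, the first two together give close to two percentage points more accuracy than the third by itself. Sigmoid scaling also takes off around half a point.

My main request is therefore that he stop discarding the early profiles. Adding `-save_each_pssm -save_pssm_after_last_round` alongside `-out_ascii_pssm` preserves them. He should then join the 20 raw log-odds columns from round 1 to the 20 from round 2.

Not every lab sees the same advantage, so he should first train on a subset with both this input and his own. A few seeds and a paired bootstrap over the same validation chains will show whether the gap exceeds noise. I would approve the full rebuild with whichever clearly leads, and with the shorter two-round search if they finish level.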